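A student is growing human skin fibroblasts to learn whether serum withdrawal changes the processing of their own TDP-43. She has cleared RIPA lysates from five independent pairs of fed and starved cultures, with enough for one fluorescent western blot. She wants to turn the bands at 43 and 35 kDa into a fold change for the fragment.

Model each band as signal = k × amount + background + noise, where k is the antibody's sensitivity to that species. Subtracting local background and dividing starved by fed cancels k, but only if k × amount clearly exceeds the noise. Otherwise, even a halving disappears. Longer exposure raises background too.

The basal fragment is scarce, so k is decisive. Proteintech 10782-2-AP has an immunogen overlapping the fragment, yet can miss it while showing full-length protein. She should therefore start with Abcam ab57105, at 1:1,000 overnight at 4°C on PVDF, followed by a near-infrared anti-mouse secondary.

The model also requires linearity. She should measure fragment F, full-length T and loading control L wherever each is unsaturated, excluding spill from 43 kDa. Then:

Fold change = (F/L in starved cells) ÷ (F/L in fed cells).

Repeating this for F/T and T/L helps expose normalisation artefacts. All three describe soluble protein only.

Evidence for this antibody preference is limited, and laboratories disagree. Before spending her samples, she should confirm with fresh fed fibroblasts that the fragment remains measurable below half its usual signal.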